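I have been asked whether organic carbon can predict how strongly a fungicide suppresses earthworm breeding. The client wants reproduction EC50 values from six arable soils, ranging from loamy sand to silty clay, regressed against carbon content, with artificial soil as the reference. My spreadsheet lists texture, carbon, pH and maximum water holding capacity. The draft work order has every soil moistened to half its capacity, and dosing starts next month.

My regression will only mean something if the worms find water equally available everywhere. At half capacity they won't, because fine soils hold that water under far greater suction. Even 60% can mean suction above 1,000 hPa, where cocoon production may stop. Since clay and carbon often rise together, drought stress could distort the very slope I am estimating.

So I need retention curves before dosing. I'll saturate triplicates packed to vessel density, equilibrate them at several suctions between 1 and at least 320 hPa, and fit volumetric content against suction h:

θ = θr + (θs − θr)/[1 + (αh)^n]^(1 − 1/n).

Here θr and θs are residual and saturated contents, while α and n describe shape. Artificial soil at 55% of capacity supplies my target, probably near 40 hPa. Each soil's θ there, times water density over dry bulk density, gives grams of water per gram of dry soil. I should be ready for 65–80% of capacity.

That target isn't a proven optimum, so I'll inspect control counts before regressing anything. EC50 values may still differ severalfold, and pH could contribute alongside carbon.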